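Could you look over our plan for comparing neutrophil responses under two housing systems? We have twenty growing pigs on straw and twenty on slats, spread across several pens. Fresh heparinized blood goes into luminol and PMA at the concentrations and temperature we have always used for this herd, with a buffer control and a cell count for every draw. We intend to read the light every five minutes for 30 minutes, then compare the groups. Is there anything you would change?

Keep the 30-minute recording and go ahead. A window of that length causes trouble when the signal peaks after it closes, as in horse whole blood, which takes about 50–60 minutes with 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of readings. Your animals are pigs, whose response peaks at about 10–15 minutes, and you are using your usual conditions. Half an hour should cover the rise, the peak and the start of the decline.

Get each assay under way within 30 minutes of sampling, protect the tubes from light, and alternate between housing groups through the day. Look over the plotted curves as part of normal quality control.

Express the readings per neutrophil, since housing might affect how many cells circulate. Name the whole-curve comparison as your primary analysis before you begin, and fit housing, time and their interaction, with random intercepts for pen and pig and autoregressive errors. Give the peak and the 30-minute area as additional descriptions. You would only need to revisit the duration if you changed species or assay conditions.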